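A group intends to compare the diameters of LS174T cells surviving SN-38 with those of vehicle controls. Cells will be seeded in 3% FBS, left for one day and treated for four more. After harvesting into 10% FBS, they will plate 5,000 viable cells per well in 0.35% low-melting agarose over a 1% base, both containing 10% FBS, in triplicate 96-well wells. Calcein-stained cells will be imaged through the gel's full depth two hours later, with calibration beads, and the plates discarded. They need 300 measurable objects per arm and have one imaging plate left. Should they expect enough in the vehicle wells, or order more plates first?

Three wells at 5,000 viable cells each put 15,000 cells into the vehicle arm, so 300 measurable objects requires a yield of just 2%. I need to find something that could remove or spoil the other 98% between counting and imaging.

A vehicle cell first spends five days in 3% serum. It may grow slowly, or become crowded without drug to restrain it, but either outcome comes before the viable count, which resets the number plated. Even modest growth in an ordinary culture should supply 15,000 cells. At harvest it returns to 10% serum, so it faces no further deprivation while waiting in the tube.

LS174T cells stick together and produce mucus, so some will leave that tube as doublets or clumps, unsuitable for single-cell diameters. This seems the likeliest source of loss. Yet if only one cell in ten were a usable singlet, there would still be 1,500. Next comes warm agarose, and the low-melting kind stays liquid near 37°C, so normal handling should not injure the cells. Some may settle before it sets, but the 1% base holds them above the plastic, and imaging the full depth captures them wherever they stop.

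They then sit for two hours. Poor colony formation or gradual death without attachment would matter in a soft agar assay lasting weeks, but these cells need only remain intact and retain calcein briefly. The dye is small enough to diffuse readily through such a dilute gel. Nor does crowding look troublesome: 5,000 cells about 15 micrometres across cover only around 3% of the well floor, even if all land in one plane. The beads provide a size reference through the same optics.

Survivors of SN-38 could be scarcer at harvest, but that concerns the supply of treated cells, which extra imaging plates would not improve. The two arms occupy only six wells. They should expect comfortably more than 300 measurable vehicle cells and go ahead with the plate they have.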